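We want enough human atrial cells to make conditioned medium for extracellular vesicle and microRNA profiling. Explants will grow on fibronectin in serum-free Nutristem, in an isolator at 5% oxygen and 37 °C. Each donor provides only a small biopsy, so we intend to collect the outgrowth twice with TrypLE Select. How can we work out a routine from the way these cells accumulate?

Most people would harvest, refeed and wait. In this system, that gives a normal first collection and then very little. Yield requires cells to emerge and also to stay attached. Cells can keep emerging after the first digestion, yet appear to lose their grip and retreat, probably because TrypLE strips the fibronectin. It follows that bare plastic does not prove exhaustion, and that the surface is the thing to treat. Straight after collecting, apply 10 µg/mL fibronectin in saline for 30 minutes, then replace it with complete serum-free medium. That gives a robust second harvest, so do it for every donor.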